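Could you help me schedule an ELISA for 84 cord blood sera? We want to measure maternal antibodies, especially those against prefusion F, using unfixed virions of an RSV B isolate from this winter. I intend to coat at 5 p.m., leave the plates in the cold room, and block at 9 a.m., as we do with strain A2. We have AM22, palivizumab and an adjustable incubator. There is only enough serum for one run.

The most useful change is to coat at 20 °C on the morning of the assay. Many clinical isolates are less stable at 4 °C, and success with A2 does not establish that yours tolerates it. In a sensitive isolate, a day of cold can remove roughly half the prefusion signal while leaving total F intact. Your plates would look well coated but would probably underestimate the antibodies you want.

1. Start by holding and coating the virions in PBS at a controlled 20 °C. Coat for one to two hours, because prefusion F also decays at that temperature. Block and proceed immediately, without refrigerating the blocked plates.

2. Before spending any serum, compare 4 °C with 20 °C at baseline, 12 hours, 24 hours and each duration you might use. Include your 16-hour schedule, since stability at 12 hours cannot vouch for a longer hold. Count any cold purification time as exposure.

3. For each condition, probe at least three wells with prefusion-specific AM22 and three matching wells with palivizumab, which binds both conformations. Subtract background to obtain P and T, respectively.

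4. Calculate P/(P + T), then divide by the baseline index. This tells you relative retention, rather than the actual fraction of molecules in the prefusion form.

5. Pick the condition with the best retention and adequate total signal. The cold room is acceptable if the pilot supports it. Otherwise, if you need an overnight coat, seal the plates and keep them at 20 °C for as little time as practical. If neither overnight option stays near baseline, coat on the day.

6. Put both control antibodies on every serum plate. Should infectivity also matter, titrate it separately. Noninfectious virions can retain substantial prefusion signal, and rewarming will not restore infectivity.

The buffer and coating times are untested starting points. The conformational evidence is narrow and concerns virus in suspension, so let your own plates decide.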